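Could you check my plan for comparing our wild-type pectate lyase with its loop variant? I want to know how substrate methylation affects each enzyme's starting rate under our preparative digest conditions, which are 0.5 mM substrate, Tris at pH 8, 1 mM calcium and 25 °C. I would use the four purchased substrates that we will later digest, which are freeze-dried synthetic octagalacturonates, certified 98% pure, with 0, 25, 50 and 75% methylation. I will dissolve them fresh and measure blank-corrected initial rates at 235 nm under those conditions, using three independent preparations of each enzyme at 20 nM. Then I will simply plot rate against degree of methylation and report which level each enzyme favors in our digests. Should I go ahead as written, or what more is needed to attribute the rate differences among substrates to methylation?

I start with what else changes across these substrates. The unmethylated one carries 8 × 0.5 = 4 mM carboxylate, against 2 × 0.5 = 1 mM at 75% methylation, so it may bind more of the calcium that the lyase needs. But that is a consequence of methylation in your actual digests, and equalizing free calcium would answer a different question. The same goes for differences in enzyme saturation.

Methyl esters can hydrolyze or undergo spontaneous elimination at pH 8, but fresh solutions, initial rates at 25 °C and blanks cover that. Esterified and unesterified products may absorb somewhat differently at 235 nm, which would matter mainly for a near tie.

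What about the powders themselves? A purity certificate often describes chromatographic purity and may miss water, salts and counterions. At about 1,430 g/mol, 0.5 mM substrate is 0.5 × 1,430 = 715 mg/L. Could an ordinary weighing bias change the answer? Even if one powder were a tenth water and the others perfectly dry, its concentration would be 0.9 × 0.5 = 0.45 mM. With ordinary saturation kinetics, that lowers its rate by at most 10%, which again matters only for a near tie. A little residual salt in less than a gram of powder per liter is unlikely to disturb a buffered reaction, and nothing you describe suggests a more troublesome contaminant.

Is there a structural difference that could pass for an effect of methylation? All four are synthetic octamers of the same sugar at 98% purity, so chain length and backbone composition are already matched. Your claim is also confined to these materials at the concentration you will use, so it needs no saturation curves. Three independent preparations will show whether each enzyme's ranking repeats.

Go ahead as written. Plot rate against methylation with the spread among preparations, and report the favored level for each enzyme under your digest conditions. I am confident that clear differences can be attributed to methylation, although I cannot predict whether the loop change will move the optimum.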